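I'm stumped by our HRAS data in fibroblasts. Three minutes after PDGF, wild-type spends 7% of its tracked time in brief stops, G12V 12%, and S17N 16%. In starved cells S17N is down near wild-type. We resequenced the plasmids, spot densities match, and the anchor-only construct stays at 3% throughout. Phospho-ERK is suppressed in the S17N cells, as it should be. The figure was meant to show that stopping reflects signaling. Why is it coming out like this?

Most likely, stopping reports binding, and S17N binds something without signaling. It acts as a dominant negative by holding on to exchange factors such as SOS. PDGF recruits Grb2 and SOS to receptor complexes, where S17N would get caught. That fits the PDGF dependence, the suppressed ERK and the flat anchor control. G12V probably stops for a different reason, in effector complexes and nanoclusters. Recruited SOS can spend more of its time stopped than RAF does, which would put S17N above G12V.

This may not hold in every cell type or RAS isoform, so I would test it in the following order:

1. Reanalyze your tracks for stop frequency, duration and zone size separately. SOS-bound stops may cover slightly larger zones, so compare whole distributions. Durations can be similar with either partner.
2. Knock down SOS1 and SOS2, or Grb2. The PDGF-induced S17N stops should fall, with G12V less affected. The SOS1 inhibitor BI-3406 is quicker, but a negative result would be inconclusive.
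3. Add the effector mutation Y40C or T35A to G12V, which should reduce its stops if they depend on RAF binding.
4. Image in two colors, expecting S17N stops to coincide with SOS or Grb2, and G12V stops with RAF. Use the anchor-only construct to estimate chance overlap.

If SOS depletion changes nothing, check whether S17N stops coincide with clathrin pits or adhesions.

Keep S17N in the figure, but use starved or receptor-inhibited wild-type as the low reference, and reframe the claim as stopping reflects engagement in membrane complexes. Your data already show that time stopped alone does not measure signaling output.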